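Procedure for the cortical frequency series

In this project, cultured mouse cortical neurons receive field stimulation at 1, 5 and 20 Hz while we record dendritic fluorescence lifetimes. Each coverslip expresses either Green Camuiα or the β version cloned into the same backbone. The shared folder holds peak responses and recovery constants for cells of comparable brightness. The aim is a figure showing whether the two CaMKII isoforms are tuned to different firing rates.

1. Hold the tuning comparison until both sensors have been sized. Double tagging spares α assembly but appears to impair β. Buildup depends on subunits phosphorylating their neighbours, so incomplete complexes could mimic different tuning even after normalization.

2. Express each sensor and its singly tagged counterpart separately in HEK293 cells for two days, giving each isoform its own standard.

3. Sonicate in buffered saline, ultracentrifuge, and separate the supernatant on Superose 6 (475 nm excitation, 507 nm emission). Compare peak areas, because material eluting well after the standard represents smaller species. Rule out cleavage on a denaturing gel.

4. Confirm by fluorescence correlation spectroscopy against a monomeric control, since holoenzymes diffuse several times more slowly.

5. Verify function. Calmodulin-binding mutants should be unresponsive, and autophosphorylation mutants should recover faster.

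6. Correct any defect with different linkers, tag positions or untagged subunits, then resize and repeat the frequency series with calibrated amplitudes. Converging curves point to an artefact.

7. Meanwhile, list assembly as a possible cause. The β evidence comes from lysate, so its neuronal effect remains inferred.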